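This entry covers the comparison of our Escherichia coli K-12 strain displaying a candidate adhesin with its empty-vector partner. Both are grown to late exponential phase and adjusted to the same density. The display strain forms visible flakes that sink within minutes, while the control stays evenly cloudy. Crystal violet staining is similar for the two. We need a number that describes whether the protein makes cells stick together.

Use the ordinary settling assay. Rolling an intact pellet to time its dispersal is needed when suspended cells fail to clump, since some attachments require forced contact. This strain already forms sinking flakes.

1. Mix equal volumes in identical tubes and read the OD600 immediately, to establish a baseline.
2. Leave the tubes upright for four hours, so clumps sink undisturbed.
3. Sample just below the surface at fixed intervals, because clearing there tracks settling.
4. Compare the fraction of starting OD remaining across three independent experiments, since cultures vary.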